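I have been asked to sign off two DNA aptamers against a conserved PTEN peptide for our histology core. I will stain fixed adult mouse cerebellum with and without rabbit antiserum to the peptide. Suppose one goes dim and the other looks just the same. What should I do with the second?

I should keep it and test it on antibody-captured peptide, because antiserum can leave an aptamer's site free even on about 15 residues. I will load protein A beads with immune or pre-immune antibodies, each with and without peptide, and measure retained aptamer by real-time PCR. Enrichment requiring both peptide and immune antibody means the failed block is no ground for rejection. Competition with recombinant PTEN and a blotted pull-down then test recognition, although neither excludes other targets. I will base sign-off on those and, if available, the stronger test of knockout cerebellum.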